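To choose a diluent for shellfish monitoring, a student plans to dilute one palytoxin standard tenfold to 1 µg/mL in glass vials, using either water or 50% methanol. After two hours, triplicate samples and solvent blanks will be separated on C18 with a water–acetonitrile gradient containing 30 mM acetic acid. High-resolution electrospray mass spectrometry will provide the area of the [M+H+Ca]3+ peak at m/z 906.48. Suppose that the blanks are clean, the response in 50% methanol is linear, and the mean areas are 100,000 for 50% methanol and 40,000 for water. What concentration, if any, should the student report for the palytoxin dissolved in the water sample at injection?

The missing 60% could have been lost before injection or merely gone uncounted afterwards. In the vial, two hours in neutral water should cause little degradation, but palytoxin is amphiphilic and carries an amine, so it can stick to glass, which methanol discourages. Losing 0.6 µg from a millilitre onto several square centimetres requires roughly monolayer coverage, which is substantial but plausible. That material really has left solution.

Palytoxin can also associate in water, so dimers might escape the monitored mass. However, they would have to hold 60% of a solution of only about 0.4 µM, then survive C18 retention and elution in acetonitrile. Noncovalent clusters should dissociate, and both samples reach the source in the same eluent.

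The calcium adduct is only one of several ions, and its share would need to fall 2.5-fold to explain the result. The diluent and free salts pass through near the void, leaving the shared mobile phase and hardware to set that share, so such a shift is unlikely.

The student should report about 0.4 µg/mL dissolved palytoxin, taking the methanolic standard as 1 µg/mL. The remainder is most likely on the glass, which a 50% methanol rinse of the emptied vial could confirm. Use 50% methanol as the diluent.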